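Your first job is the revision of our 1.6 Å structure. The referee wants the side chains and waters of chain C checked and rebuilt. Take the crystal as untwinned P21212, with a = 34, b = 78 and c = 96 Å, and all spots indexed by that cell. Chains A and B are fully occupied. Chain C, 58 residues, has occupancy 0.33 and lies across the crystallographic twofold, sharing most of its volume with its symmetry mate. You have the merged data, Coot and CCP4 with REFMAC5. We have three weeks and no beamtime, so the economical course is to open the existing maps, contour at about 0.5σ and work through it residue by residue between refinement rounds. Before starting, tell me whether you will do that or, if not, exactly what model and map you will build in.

The density at chain C is an average over many unit cells. Because C and its mate overlap, they cannot occupy the same site together, so about a third of the sites hold C, a third hold its mate, and the rest hold neither in ordered form. The existing map therefore superimposes two equally strong copies. A peak that looks like a water or an alternative rotamer of C could be the backbone of its mate. Contouring at 0.5σ would compensate for low occupancy, but would bring up both copies, along with the noise.

Could the overlap be an artefact of the crystallographic description? Twinning is excluded, and there are no unindexed spots to suggest ordering in a larger cell. Nothing stated points to lower symmetry, and refining freely in a subgroup would add parameters without good reason. The occupancy is also physically sensible, being below the limit of 0.5. I will keep P21212 for refinement.

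An ordinary omit map does not help, because deleting C also deletes its mate, and both return in the difference density. I need the mate to remain in the calculated structure factors while C is left out. That requires dropping the twofold, but only for the map calculation.

I can expand the merged data and refined model to P1, retaining every copy of A and B and deleting one member of each overlapping C pair, with its waters. The remaining mates stay at occupancy 0.33. A zero-cycle REFMAC5 run then gives an mFo−DFc map with the modelled mate subtracted, leaving mainly one copy of C. I would rebuild that copy in Coot, return it to the P21212 model, refine, and regenerate the subtraction each round.

This creates no new information, and errors in the mate will leak into the map. I will therefore accept side chains and waters only where they persist between rounds and make chemical sense for that copy, leaving the rest unmodelled and telling the referee why.

I am confident this is more interpretable than the existing maps, though some overlapped residues may stay ambiguous. I will build a single chain C in the P1 mate-subtracted difference map and refine in P21212.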